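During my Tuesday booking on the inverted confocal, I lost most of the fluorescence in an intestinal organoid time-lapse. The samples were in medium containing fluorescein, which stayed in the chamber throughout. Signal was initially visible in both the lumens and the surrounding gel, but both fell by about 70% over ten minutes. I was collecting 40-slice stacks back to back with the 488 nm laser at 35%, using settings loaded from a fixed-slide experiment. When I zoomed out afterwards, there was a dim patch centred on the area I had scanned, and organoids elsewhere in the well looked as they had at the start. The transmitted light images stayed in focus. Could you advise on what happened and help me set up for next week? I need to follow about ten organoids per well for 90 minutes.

This was almost certainly photobleaching. A dim patch centred on the scanned area, with gel and lumens fading together and focus holding, is the classic pattern. Fluorescein bleaches readily, and continuous stacks at 35% destroyed it faster than fresh dye could diffuse in. I'd exclude those organoids, since that exposure may also have damaged them.

For next week, build a fresh configuration from these starting points:

- Set the 488 nm laser to about 0.5 to 2%, using the most sensitive detector and raising gain before power. Keep the gel signal below saturation.
- Take one equatorial plane per organoid, or three slices about 5 µm apart if they move.
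- Save ten positions and visit each every five minutes. That gives 19 time points, so single planes total fewer scans than one of Tuesday's stacks.
- Use a 10x or 20x objective, 512 by 512 pixels, fast scanning and no averaging. Keep the pinhole around 1 to 1.5 Airy units so bright gel doesn't contaminate the lumen reading.
- Find organoids in transmitted light, choose fields that don't overlap, and use focus hold if available. Let the chamber settle at 37°C with CO2 and humidity for 20 to 30 minutes, since fluorescein is also sensitive to pH.

Before the real run, take the whole experiment's worth of frames back to back on a spare field. If the gel fades by less than about 5%, go ahead. Otherwise, lower the power or move to ten-minute intervals. At the end, compare with a few unscanned organoids to check for light damage. If bleaching still limits you, Alexa Fluor 488 hydrazide is much more photostable, though it will need its own baseline.

If you are measuring permeability, report lumen intensity relative to adjacent gel. Your lumens were already fluorescent at the start, so take a pre-dye image and add fluorescein on the stage to catch the filling and distinguish it from autofluorescence.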